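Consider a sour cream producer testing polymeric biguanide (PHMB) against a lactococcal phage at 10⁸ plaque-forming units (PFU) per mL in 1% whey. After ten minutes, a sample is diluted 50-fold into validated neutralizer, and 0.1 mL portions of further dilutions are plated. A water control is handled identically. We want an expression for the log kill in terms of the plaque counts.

The customary calculation takes one countable plate and evaluates log₁₀(control titer ÷ treated titer). It assumes that each survivor makes its own plaque, which fails if PHMB clumps intact particles.

Let the starting titer be C, the surviving fraction s, and the mean number of survivors per plaque-forming unit k. The treated titer is T = Cs/k, so

log₁₀(C/T) = −log₁₀(s) + log₁₀(k).

The first term is kill, and the second is bias, worth one log when k = 10. Neutralizer validation involves no exposure to active PHMB and so says nothing about k. One plate cannot separate the terms, but changes in k leave two traces.

First, s can only fall or stay level with time. A rise in T beyond the water control's scatter therefore suggests that k fell. Sample before addition and at 2, 10, 20 and 30 minutes, with identical handling, in three independent trials at several doses including the label dose.

Second, s cannot depend on dilution, whereas k can. Plate consecutive tenfold dilutions past the first expected blank, calculating for each

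T = plaques × 50 ÷ (0.1 × dilution).

With constant k, adjacent counts are Poisson with means in the ratio 10:1. Given their total N, the weaker count is binomial, with mean N/11 and standard deviation √(N × 1/11 × 10/11) ≈ 0.29√N. Compare each pair with this expectation.

Repeated failure of either check leaves kill unquantifiable, with aggregation suspected. Because k ≥ 1, however, the highest well-supported T at or after ten minutes is a lower bound on survivors.

A constant k passes both checks, so passing justifies only a reduction in PFU. To support kill, compare treated and untreated phage by electron microscopy, looking for empty heads or broken tails rather than intact clusters. Evidence for clumping remains qualitative, with no established k or validated dispersal treatment to correct it.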